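Slow, sensitive calcium indicators are meant to reveal rare firing in neurons of the mouse dentate gyrus. Strongly expressed for weeks, however, they make those neurons more excitable, possibly by buffering calcium, and can provoke seizures. A reporter that binds a cell's working signal can become a chronic treatment.

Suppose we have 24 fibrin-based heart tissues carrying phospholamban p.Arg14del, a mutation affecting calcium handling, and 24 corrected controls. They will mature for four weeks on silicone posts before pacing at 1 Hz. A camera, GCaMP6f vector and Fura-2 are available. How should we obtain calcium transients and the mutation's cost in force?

One option would leave a signal-binding protein inside the cells throughout maturation. Such exposure can change physiology, and needn't change sick and healthy cells equally. Here heart cells replace the neurons, but the direction is peculiar to this model: GCaMP6f strengthens mutants, probably by easing calcium-driven damage, and slightly weakens controls. A deficit of half can look like a fifth.

Because the sensor partly treats the disease, measure the mutation's cost without it. Divide each line into eight untransduced, eight empty-vector and eight sensor tissues, matching vector doses, and repeat across batches. Calculate R, mean mutant force divided by mean control force, and report 1 − R from the untransduced arm. Record transients in the sensor arm, regarding it as potentially rescued, and cross-check sensor-free cells briefly loaded with Fura-2.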